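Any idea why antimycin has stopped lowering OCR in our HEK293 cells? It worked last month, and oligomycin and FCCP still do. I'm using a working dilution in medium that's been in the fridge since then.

Your working dilution has most likely gone off. Antimycin A is poorly soluble in water, sticks to plastic and degrades in aqueous solution, especially as refrigerated medium drifts alkaline. Discard it and dilute from a DMSO or ethanol stock on the day, for a final concentration of 0.5 to 1 µM. Normal oligomycin and FCCP responses suggest that the cells and instrument are fine.

These are the causes I'd consider, in order:

1. The dilution has lost activity. If a fresh one brings OCR down to roughly 10 to 25% of baseline within two or three readings, you have your answer.

2. The stock has deteriorated too. Suspect this if it has been thawed repeatedly or the fresh dilution also fails. Dissolve new powder at 10 mM and store small aliquots at -20 °C, protected from light.

3. The dose isn't reaching the cells. Look for liquid left in the port after the run, confirm that the injection is programmed, and check the arithmetic. On a 96-well Seahorse, 25 µL of 10 µM in the third port gives about 1 µM. If you've recently added serum or BSA, remove it or titrate upwards, because albumin binds antimycin.

You can separate these on one plate. Give three or four wells each the old dilution, a fresh dilution, 0.5 µM rotenone or vehicle, all from the usual port. If rotenone works but neither antimycin does, replace the stock. If nothing lowers OCR, look at the injection. Should you need data before new antimycin arrives, rotenone alone usually gives a reasonable floor in intact HEK293 cells, and 1 µM myxothiazol is a direct substitute at complex III.

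For runs where antimycin failed, don't subtract the final readings, since that will distort basal respiration, maximal respiration and proton leak. You can still recover ATP-linked respiration (baseline minus oligomycin) and spare capacity (FCCP minus baseline), because the non-mitochondrial term cancels out of both.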